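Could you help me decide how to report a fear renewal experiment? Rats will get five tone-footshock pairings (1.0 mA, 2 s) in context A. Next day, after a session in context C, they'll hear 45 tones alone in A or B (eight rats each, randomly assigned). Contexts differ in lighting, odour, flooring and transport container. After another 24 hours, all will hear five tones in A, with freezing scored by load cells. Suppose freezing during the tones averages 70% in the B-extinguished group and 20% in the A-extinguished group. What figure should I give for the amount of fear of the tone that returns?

Freezing during a tone reflects fear of both the tone and the chamber. Your A-extinguished rats spend a 45-tone session in the shock chamber without shock, which extinguishes fear of that chamber as well. The B-extinguished rats return to it for the first time since receiving five strong shocks, so they are likely to freeze substantially before any tone sounds. The session in C does nothing to equalise exposure to A.

This imbalance pushes in the same direction as renewal and could explain much of the gap. For example, pre-tone freezing of 10% in both groups would support tone renewal, whereas 55% versus 5% would leave both with the same 15-point rise. Extract that baseline from the load-cell records, remembering that subtraction is approximate because freezing has a ceiling. Better still, replace the C session with equal tone-free time in whichever of A or B is not used for that rat's extinction.

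As designed, report a 50-percentage-point difference in freezing during tones, alongside the baselines. These two means alone give no figure for returned fear of the tone.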